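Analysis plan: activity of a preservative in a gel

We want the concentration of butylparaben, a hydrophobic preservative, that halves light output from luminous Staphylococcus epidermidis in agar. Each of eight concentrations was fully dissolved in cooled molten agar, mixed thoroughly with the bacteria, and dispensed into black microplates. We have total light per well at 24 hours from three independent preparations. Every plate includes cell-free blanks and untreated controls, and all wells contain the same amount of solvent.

We will fit an ordinary concentration-response curve to the existing readings.

Whole-well light from agar can mislead when an inhibitor has to spread outward from a colony. A poorly diffusing compound may leave a luminous rim that masks inhibition in the centre, and the remedy is to add the reporter in broth. Here the preservative was dissolved throughout the agar before it set, so cells at the wall received the same dose as those in the middle. There is also no second organism competing with the reporter. Partial dimming is therefore usable, and the agar format can stay.

1. Inspect each plate's controls, confirming that untreated wells are consistent, well above the blanks and within the reader's linear range.
2. Calculate relative light for each well as (reading − blank mean)/(untreated mean − blank mean), using controls from the same plate.
3. Average any technical replicates, keeping the three preparations separate. Retain intermediate values, since they locate the midpoint.
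4. Fit each preparation to y = bottom + (top − bottom)/(1 + (c/m)^h), where c is concentration, m is the curve's midpoint and h is its slope parameter.
5. Examine the residuals and look for trends with plate position. Exclude wells only for documented faults, such as a dispensing error.
6. Solve each curve for y = 0.5. If the tested concentrations do not bracket that response, report a bound instead of extrapolating.
7. Report all three estimates and their geometric mean, with a 95% confidence interval calculated on the log scale.

The result will be described as the concentration that halves luminescence in this gel at 24 hours. Light reflects metabolism as well as cell number, so any claim about killing would require viable counts.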